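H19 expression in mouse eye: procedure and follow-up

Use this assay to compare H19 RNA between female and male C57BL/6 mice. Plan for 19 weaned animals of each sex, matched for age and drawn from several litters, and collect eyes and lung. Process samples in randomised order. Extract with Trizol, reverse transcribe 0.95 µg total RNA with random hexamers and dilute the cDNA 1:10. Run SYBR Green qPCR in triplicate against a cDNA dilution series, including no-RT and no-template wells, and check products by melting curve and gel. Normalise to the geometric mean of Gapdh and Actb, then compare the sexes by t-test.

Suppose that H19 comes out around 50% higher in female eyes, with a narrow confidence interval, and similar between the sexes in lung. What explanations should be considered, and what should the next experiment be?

The result supports a female bias in H19 expression in the eye that is not shared by lung. The main explanations are greater output from the normally active maternal allele, or partial expression of the normally silent paternal allele in females. The next experiment should measure allele-specific expression in the eyes of both sexes.

H19 is imprinted, and total RNA measurements cannot distinguish these possibilities. Greater maternal output could reflect hormonal or sex-chromosome effects, or a larger share of H19-expressing cells in female eyes. A reference-gene artefact would require the combined Gapdh and Actb level to be about a third lower in female eyes specifically, which is unlikely with matched RNA input and would be apparent in the existing Cq values.

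Cross C57BL/6 with a strain carrying a transcribed H19 polymorphism, preferably in both directions, and collect eyes and lung at the same age. Confirm that the sex difference persists in the hybrids. Amplify across the variant from DNase-treated, reverse-transcribed RNA, then quantify the alleles by pyrosequencing or restriction digestion, using heterozygous genomic DNA as a 1:1 reference.

If relaxed imprinting explains the whole increase, roughly a third of female eye transcripts should be paternal, which is easily detected and would justify examining methylation of the imprinting control region. If expression remains maternal in both sexes, imprinting is intact, and the next steps are to localise H19 within the eye and test its hormonal regulation.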